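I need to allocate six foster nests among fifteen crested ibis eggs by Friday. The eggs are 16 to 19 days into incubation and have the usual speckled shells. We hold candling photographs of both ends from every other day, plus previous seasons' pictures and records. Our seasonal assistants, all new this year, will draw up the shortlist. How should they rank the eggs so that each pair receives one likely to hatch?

A candling photograph records light filtered through both contents and shell, so speckling can erase vessels and blood rings while leaving larger outlines visible. Ranking by vessels could therefore deny living embryos a nest. Use the rim of the air cell, which stays crisp during life and fades as dead contents decay.

Give the assistants known examples of matching age, and have them sort the latest blunt-end pictures. Sharp, smooth rims go first, doubtful rims second, and blurred rims or vague cavities last. Poor photographs need repeating. At these ages a living egg should already have a clear rim.

Within the middle group, favor eggs whose pointed-end shadow is uniformly dark and well defined. Give no credit for size alone.

The ranking indicates present life and cannot guarantee hatching. Its support comes from one facility, so first check each assistant blind on other archived eggs, both living and dead. Have your senior keeper candle the chosen six and any proposed discards, looking for halted growth, shifting shadows, and fluid entering the air space on gentle tilting.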